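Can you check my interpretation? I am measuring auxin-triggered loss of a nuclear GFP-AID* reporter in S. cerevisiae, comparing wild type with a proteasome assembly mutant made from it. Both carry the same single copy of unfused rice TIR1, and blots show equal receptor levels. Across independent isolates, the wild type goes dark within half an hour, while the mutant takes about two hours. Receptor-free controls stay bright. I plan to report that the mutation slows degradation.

The usual approach is to attribute slower loss to the mutation, which can mislead if the strains have different receptors. In budding yeast, Skp1-TIR1 can itself stretch nuclear clearance from tens of minutes to about two hours while sparing the baseline, despite its benefit in fission yeast. Both your strains carry unfused TIR1 at equal levels, so that explanation is absent. Proceed as planned. Subtract background, plot F(t)/F(0) beside the auxin-treated receptor-free controls, compare decay rates across isolates, and report that the mutation slows degradation of this reporter.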